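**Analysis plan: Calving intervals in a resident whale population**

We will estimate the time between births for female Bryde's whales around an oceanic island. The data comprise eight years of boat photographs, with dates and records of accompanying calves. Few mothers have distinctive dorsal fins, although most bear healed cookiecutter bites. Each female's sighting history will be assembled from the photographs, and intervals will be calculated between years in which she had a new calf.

Healed bites are concave and may show more clearly from oblique directions. Broadside-only screening could therefore miss a mother's calving year and merge two intervals into one.

Before building histories, we will retain all photographs with readable features, at any angle or distance. Focus and contrast alone will determine body-mark quality. Angle and fin visibility will contribute to a separate fin rating that cannot exclude scar evidence. Because support for this practice is qualitative, we will rebuild some histories without oblique frames and see whether the intervals change.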